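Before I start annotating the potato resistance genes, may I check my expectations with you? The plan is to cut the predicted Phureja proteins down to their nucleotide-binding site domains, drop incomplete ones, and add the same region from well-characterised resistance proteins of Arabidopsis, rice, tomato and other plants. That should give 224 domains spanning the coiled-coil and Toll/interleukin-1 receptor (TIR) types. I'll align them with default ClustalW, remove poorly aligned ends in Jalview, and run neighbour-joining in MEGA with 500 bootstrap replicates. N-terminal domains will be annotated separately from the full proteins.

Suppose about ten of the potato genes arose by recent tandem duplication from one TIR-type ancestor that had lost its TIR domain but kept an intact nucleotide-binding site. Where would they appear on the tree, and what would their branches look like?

If this tree misled you despite good bootstrap values, I would look first at the input sequences, which bootstrapping cannot check. Near-identical tandem copies can collapse during assembly or be fragmented during gene prediction and then fail your completeness filter. That could plausibly cost you a few members, but it would not move the survivors. A missed exon could also mimic TIR loss, although that is unlikely across ten copies and is easily checked in the upstream DNA.

Could the missing TIR domain itself misplace them? You align only the nucleotide-binding site, which carries its own class signatures, including the RNBS-A and RNBS-D motifs and a kinase-2 motif typically ending in aspartate in TIR types and tryptophan in the others. Misplacement would require extensive erosion of that signal, which is unlikely in an intact domain.

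Expect the genes to form one tight, probably well-supported cluster within the TIR-type clade, beside relatives that retain the domain. Their individual branches should be short, possibly with poorly resolved order, while the shared stem will reflect divergence from the nearest sampled relative. Only your separate N-terminal annotation will reveal the missing TIR, most simply explained by one loss followed by duplication.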